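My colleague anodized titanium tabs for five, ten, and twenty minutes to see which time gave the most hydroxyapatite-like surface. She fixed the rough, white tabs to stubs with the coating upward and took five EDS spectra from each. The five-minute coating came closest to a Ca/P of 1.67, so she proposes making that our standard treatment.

Measure polished cross-sections from all three treatments before choosing. Face-on readings mix depths on an uneven surface and can sit up to about 0.5 higher, so her favorite could be calcium-poor.

She should run at least three EDS line scans per treatment and average the outermost 2 µm, excluding resin, voids, and inner oxide. A coating about 1 µm thick needs a 0.5 µm window. For each scan, she should divide mean calcium by mean phosphorus in atomic percent. Evidence for this approach is slim, so she should report both measurements and check the ranking against diffraction.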